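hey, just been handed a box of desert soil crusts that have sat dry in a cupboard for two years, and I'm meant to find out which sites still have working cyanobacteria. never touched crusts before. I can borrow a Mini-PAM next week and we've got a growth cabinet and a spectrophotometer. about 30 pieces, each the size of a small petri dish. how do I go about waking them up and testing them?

Wet them, keep them in dim light and follow their recovery with the Mini-PAM for three days. Two years dry is usually survivable for crust cyanobacteria.

Keep half of each piece dry as a reserve. Put the rest in labelled dishes, photograph them, and add deionised water until damp throughout but not flooded. Keep them moist and loosely lidded at 20 to 25 °C, with 20 to 50 µmol photons/m²/s on a 12-hour day. Try a couple first to set the gain.

Measure Fv/Fm dry, then at about 1, 4, 24, 48 and 72 hours, after 15 minutes of darkness. Use three marked spots per piece at a fixed probe distance, and zero on wet, bare sand. Borrow a red-light model if possible, since blue excites cyanobacteria poorly.

Look for a rise from near zero. Values of 0.2 to 0.5 are normal for cyanobacteria, so don't judge them by plant standards. Fv/Fm only shows potential, so after the last reading run the Mini-PAM's rapid light curve on each piece, and count it as working if electron transport (ETR) climbs with light. Surface greening is also a good sign, as filaments glide upwards when wet. Mosses, lichens and green algae give signals too, so avoid visible patches and check a scraping under a microscope if you can.

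Give negatives two weeks, including any with Fv/Fm but no transport, and put crumbs in BG-11 medium for a month before writing off a site. You can skip the spectrophotometer, because extracted chlorophyll can come from dead cells too.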